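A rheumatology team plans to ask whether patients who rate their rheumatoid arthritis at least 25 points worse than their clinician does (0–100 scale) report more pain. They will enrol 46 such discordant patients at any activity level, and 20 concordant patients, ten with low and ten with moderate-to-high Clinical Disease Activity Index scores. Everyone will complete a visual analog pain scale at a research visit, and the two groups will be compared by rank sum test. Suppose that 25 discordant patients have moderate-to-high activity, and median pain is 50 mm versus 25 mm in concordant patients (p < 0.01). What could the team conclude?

My first question is whether the discordant group simply contains more active arthritis, since active disease hurts and the comparison pools activity levels. Moderate-to-high activity accounts for 25 of 46 discordant patients, or 54%, against 10 of 20 concordant patients, or 50%. If I allow a generous 40 mm pain difference between activity levels, that imbalance yields roughly 2 mm of difference in means. Medians can move more unevenly, but a mismatch equivalent to about one concordant patient is very unlikely to explain a 25 mm gap and a clear shift in ranks.

I also wonder whether the activity categories mean the same thing in both groups. The index includes the patient's global rating, so discordant patients gain a few points from their own assessment. At a given score, they would tend to have slightly less clinician-observed disease. That works against greater inflammation as the explanation for their pain, so it doesn't undermine the result.

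Then I consider the overlap between the measures. Patients draw heavily on pain when rating their arthritis, so selecting people with relatively high global ratings makes higher pain unsurprising. That would matter for a claim that pain is an independent cause of discordance. But the team is asking only whether these patients report more pain, and they could have rated themselves worse because of fatigue or disability instead.

I think the team can conclude that patients who rate their arthritis at least 25 points worse than their clinician does report substantially more pain, with medians of 50 versus 25 mm (p < 0.01), in groups with a similar mix of activity categories. This is an association, and it leaves the source of the extra pain open.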